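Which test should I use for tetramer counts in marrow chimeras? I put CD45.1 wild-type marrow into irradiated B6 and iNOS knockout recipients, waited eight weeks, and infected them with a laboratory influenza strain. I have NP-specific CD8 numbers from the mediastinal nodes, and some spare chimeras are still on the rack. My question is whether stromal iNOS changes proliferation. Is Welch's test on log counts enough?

Best answer: That test cannot separate proliferation from recruitment. Limited evidence suggests irradiated iNOS knockouts can fail to trap lymphocytes, unlike intact knockouts, so a suppressive gene could look helpful. Use your spares as uninfected controls in a matched repeat, alongside infected and uninfected unirradiated mice of both genotypes. For each group, calculate infected over uninfected geometric mean node counts, using total cells and then bystanders. If knockout hosts sit near one while the others swell, leave the stromal question open. Run your tetramer comparison once comparable trapping is established.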